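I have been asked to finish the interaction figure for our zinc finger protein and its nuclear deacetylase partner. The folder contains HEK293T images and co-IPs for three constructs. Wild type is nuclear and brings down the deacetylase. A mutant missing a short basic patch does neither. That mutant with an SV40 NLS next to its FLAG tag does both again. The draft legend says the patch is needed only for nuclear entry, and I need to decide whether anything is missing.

What catches my eye is that we replaced one basic patch with another. The SV40 signal might stand in for ours in binding, even from the distant tag. That is conjecture, but the rescue cannot exclude it.

I will align our patch to the four-residue monopartite NLS core and mutate only position three, which importin needs least, making alanine and milder versions without any extra NLS. If either stays nuclear yet loses the deacetylase, the patch contributes beyond import. If both still associate, the question stays open. Meanwhile, the legend should say "unresolved."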